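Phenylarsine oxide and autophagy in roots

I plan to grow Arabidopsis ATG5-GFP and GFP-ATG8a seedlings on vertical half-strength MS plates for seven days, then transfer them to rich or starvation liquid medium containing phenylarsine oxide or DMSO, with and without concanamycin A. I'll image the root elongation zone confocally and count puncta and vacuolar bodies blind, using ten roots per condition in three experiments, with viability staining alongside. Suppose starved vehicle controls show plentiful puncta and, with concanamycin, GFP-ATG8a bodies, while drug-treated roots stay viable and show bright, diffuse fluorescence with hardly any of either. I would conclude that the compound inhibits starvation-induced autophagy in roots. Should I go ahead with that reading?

What would have to happen for autophagy to continue normally while treated roots showed neither puncta nor vacuolar bodies? We would need the drug to hide both signals in a way the vehicle controls could not reveal.

Phenylarsine oxide binds neighbouring thiols and can be toxic, so we might suspect dead cells or lost reporter. But the roots remain viable and brightly fluorescent. Diffuse GFP could mask faint cytoplasmic spots, or even represent cleaved reporter, but we would then need two different fusions to fail together. Cytoplasmic brightness would also do little to hide bodies inside the vacuole in a confocal section.

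Could autophagosomes simply be clearing faster? That would reduce puncta, but concanamycin should then preserve plenty of bodies, and we see hardly any. We might instead suppose that the drug stops concanamycin working, perhaps by blocking endocytosis. However, concanamycin crosses membranes without needing that route. Even if the vacuole stayed acidic and quenched GFP, this would not explain the loss of ATG5 puncta, which mark forming autophagosomes in the cytoplasm. A block confined to vacuolar fusion also fits poorly, because ATG8a puncta should then accumulate.

That leaves the compound's broad reactivity. It could act through phosphoinositide synthesis, thiol-dependent ATG enzymes, the cytoskeleton or energy supply, and viability staining would not distinguish these. Each, though, would explain how it inhibits autophagy. They would threaten a claim about a particular target or about selectivity, and we are making neither.

I would go ahead with your reading as it stands. With an early formation marker and vacuolar delivery both suppressed in living, fluorescent cells, I am fairly confident that the compound inhibits starvation-induced autophagy in the root cells examined, and the risk that an imaging artefact explains the whole pattern is low.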